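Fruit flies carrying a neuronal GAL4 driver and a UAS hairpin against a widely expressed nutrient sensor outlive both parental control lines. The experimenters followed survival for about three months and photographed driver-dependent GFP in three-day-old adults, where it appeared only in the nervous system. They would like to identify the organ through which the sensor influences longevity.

**1. Do these data establish a neuronal effect?**

No. Promoter specificity can change with age. In *C. elegans*, neuronal *rab-3* transgenes can enter an intestinal phase of expression around adult day 5. Whether this fly driver changes needs testing.

**2. Why are the parental controls insufficient?**

Neither combines driver and hairpin, so neither reveals knockdown in unexpected organs.

**3. What should the experimenters do?**

They should image driver activity and measure reporter silencing inside and outside neurons in young, middle-aged and old flies, using age-matched controls. Meanwhile, they should attribute the effect to driver-expressing cells.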